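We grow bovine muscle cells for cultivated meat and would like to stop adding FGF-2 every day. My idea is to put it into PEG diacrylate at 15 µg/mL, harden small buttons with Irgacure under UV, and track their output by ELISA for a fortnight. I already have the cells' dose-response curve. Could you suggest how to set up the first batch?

Add the FGF-2 after the buttons have hardened. At such low loading, curing radicals could leave almost none detectable, and rehearsing with a concentrated protein would miss this. Polymerise protein-free buttons containing 5% 3-sulfopropyl acrylate potassium salt, whose negative charge should slow the escape of basic FGF-2. Wash for five days, sterilise, rinse, and soak for 24 hours in five times their cast volume at 2 µg/mL. This approach is borrowed from IL-4, and FGF-2 loses activity quickly when warm, so compare released and fresh factor on your cells before scaling up.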